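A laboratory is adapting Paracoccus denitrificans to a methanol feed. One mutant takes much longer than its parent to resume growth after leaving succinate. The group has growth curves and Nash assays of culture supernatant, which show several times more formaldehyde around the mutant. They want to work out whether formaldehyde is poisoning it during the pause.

The usual approach treats supernatant formaldehyde as a stand-in for formaldehyde inside cells, but two different processes give the same reading. To see why, write a simple balance:

Change in internal amount = production − consumption − net release.

As an approximation, net release = k × (internal concentration − external concentration), where k describes how easily formaldehyde escapes. The medium collects whatever is released. A larger internal pool raises that amount, but so does a larger k with a normal pool. Both could accompany a lag, so correlation with lag cannot separate them. We must measure the internal concentration itself, and check for harm.

1. Lagging cells add little biomass, so inoculate both strains near OD600 0.2, allowing over 5 mL per sample. Match lanthanide levels, which affect internal peaks.
2. Internal peaks can come hours before external ones, so sample every two to three hours throughout the lag. Record OD600 and colony counts.
3. Promptly pellet 5 mL at 16,000 × g. Remove all supernatant for Nash and formate assays.
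4. Resuspend in 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, using a recorded volume small enough that the parent reads clearly above blank.
5. Bead-beat for five one-minute rounds, each followed by two minutes on ice. Spin out debris.
6. In triplicate, incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate. Read at 550 nm against fresh 0.1–100 µM standards.
7. Conservation of mass gives internal concentration = lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume from microscopy). Check spike recovery, and estimate carryover as residual medium volume × external concentration.

An excess over the parent with falling viability supports toxicity. A normal pool and steady viability, with high external formaldehyde and formate, suggest carbon loss. These interpretations are correlative and rest on limited Methylobacterium evidence, so judge against your own parent strain.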